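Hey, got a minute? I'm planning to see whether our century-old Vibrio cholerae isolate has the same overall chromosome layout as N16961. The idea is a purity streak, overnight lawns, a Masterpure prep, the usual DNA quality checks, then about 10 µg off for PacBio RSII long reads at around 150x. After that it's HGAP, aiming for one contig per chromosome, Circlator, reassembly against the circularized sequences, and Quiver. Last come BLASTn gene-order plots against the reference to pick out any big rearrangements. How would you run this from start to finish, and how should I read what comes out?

I start with what this pipeline assumes: a clonal bacterium, circular chromosomes and repeats shorter than the longer reads. V. cholerae fits well, and the isolate's age doesn't damage DNA extracted from fresh lawns.

Could a misjoin mimic an inversion? The obvious sites are the rRNA operons, each roughly 5 to 6 kb. A false join becomes plausible when reads fail to reach unique sequence on both sides, but a good long-insert library at 150x should span each many times. Quiver wouldn't repair such a join, but I wouldn't expect one. The superintegron is long, yet its short repeats separate mostly distinct cassettes, so it should also resolve.

I'd run it as planned, handling the DNA gently, confirming high molecular weight and requesting a library of roughly 15 to 20 kb. After HGAP, circularization, reassembly and polishing, I'd expect two circles of about 3.0 and 1.1 Mb. I'd match their start positions and strands to N16961, map the reads back, and then make the BLASTn plots with short repeat hits filtered out.

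A continuous diagonal means conserved order, a reversed segment means an inversion, a displaced block suggests relocation, and gaps mark gained or lost DNA, including the reference's seventh-pandemic islands. If a large inversion appears with even coverage and reads spanning both junctions into unique sequence, I'd accept it as a real difference between your isolate and the reference sequence.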